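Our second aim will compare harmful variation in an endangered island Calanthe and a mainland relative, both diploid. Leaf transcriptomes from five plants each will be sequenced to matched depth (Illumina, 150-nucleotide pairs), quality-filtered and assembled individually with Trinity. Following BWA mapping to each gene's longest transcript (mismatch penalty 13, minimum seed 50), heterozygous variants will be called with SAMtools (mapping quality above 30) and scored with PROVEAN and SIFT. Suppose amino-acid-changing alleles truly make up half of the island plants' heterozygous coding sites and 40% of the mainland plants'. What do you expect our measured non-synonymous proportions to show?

The mapping settings stand out: a mismatch penalty of 13 and a minimum seed of 50 are much stricter than the BWA-MEM defaults of 4 and 19. They could disadvantage reads carrying the non-reference allele and hide heterozygous sites. To distort this comparison, however, the losses would have to be substantial and fall unevenly on synonymous and non-synonymous variants.

Neither is likely here. Each plant is mapped to its own assembly, so most reads will differ from the reference at no more than one or two positions. A full 150-nucleotide read with two mismatches still contains an exact stretch of at least 50 bases and scores well above the alignment threshold. Variants within roughly nine bases of a read end may be clipped, shifting a balanced site to about 47% alternative reads, which is readily called at reasonable depth. Some sites in weakly expressed genes or dense variant clusters will be missed, perhaps more in the mainland species if it is more diverse. But the aligner is blind to whether a change alters an amino acid, so these losses should lower both counts nearly in proportion, moving the ratio far less than the ten-point difference of interest.

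I expect measured non-synonymous proportions close to 50% in the island plants and 40% in the mainland plants. With thousands of heterozygous coding sites per plant, counting error would be roughly one percentage point, and the island excess should be clear.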